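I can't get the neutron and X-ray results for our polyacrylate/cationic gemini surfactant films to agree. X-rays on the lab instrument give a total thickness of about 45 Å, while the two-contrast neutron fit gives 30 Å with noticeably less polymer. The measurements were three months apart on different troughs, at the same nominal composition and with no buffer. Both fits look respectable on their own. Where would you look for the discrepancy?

I'd first suspect that the two models are describing the same film differently. X-rays respond strongly to headgroups and counterions, while dilute, hydrated polyacrylate can be nearly invisible in some neutron contrasts. Work through these in order:

1. Co-refine all three curves with one model based on molecular volumes, including counterions and a diffuse polymer layer. Use consistent roughness, around 3 Å, and compare adsorbed amounts, since thickness trades off against hydration. If one structure fits everything, you're done.
2. If that fails, suspect pH. Unbuffered samples shift with dissolved CO2, stock age and D2O, which changes the polyacrylate's charge and how much adsorbs. Measure fresh preparations in both waters, then run X-rays about one pH unit either side. Adjust with HCl or NaOH, as buffer salts can alter binding.
3. Compare film age and preparation. These films can evolve for hours, and mixing order, surface aspiration and evaporation all matter. Follow one for several hours, logging surface pressure in a covered trough.
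4. Check for X-ray damage by repeating a scan on a fresh spot, though it's less likely with a lab source.

The most useful new measurement is X-ray reflectivity on the neutron recipe, in D2O and at the same film age. If you can get more beamtime, hydrogenous surfactant on D2O and deuterated surfactant on both D2O and null water would constrain the polymer better.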